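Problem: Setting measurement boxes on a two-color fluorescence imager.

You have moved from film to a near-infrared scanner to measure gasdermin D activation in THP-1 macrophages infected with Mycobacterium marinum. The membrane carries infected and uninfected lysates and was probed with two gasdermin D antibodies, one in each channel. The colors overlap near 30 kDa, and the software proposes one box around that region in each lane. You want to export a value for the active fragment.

Accepting those boxes could credit the active fragment with signal from another species. After mycobacterial infection, THP-1 lysates can give two bands at 30–32 kDa, and only the upper lines up with the pore-forming fragment. Both antibodies may bind both, so even perfect color overlap cannot identify it. A shared box inflates the value by a factor of 1 + lower/upper intensity.

Remedy: Repeat the blot with a lane of differentiated THP-1 cells given LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Separate 20 µg per lane on a long 12% Bis-Tris run, and scan at high resolution without saturation. Draw each box by hand around only the band that migrates with this control's fragment. If alignment is uncertain, run control and sample mixed together.

Export band/actin, dividing by the time-matched uninfected ratio only if that signal exceeds background. Box any neighboring band separately and label it unassigned. The doublet is not widely documented, so inspect your own lane profiles for it. The exported value measures cleavage and does not demonstrate pores.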